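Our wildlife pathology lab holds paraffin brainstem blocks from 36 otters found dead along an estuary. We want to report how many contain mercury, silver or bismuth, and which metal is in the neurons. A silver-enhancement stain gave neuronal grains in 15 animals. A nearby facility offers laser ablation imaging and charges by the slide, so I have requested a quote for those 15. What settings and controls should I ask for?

Get a quote for all 36, because that choice matters more than any setting. Your stain, autometallography, detects tiny amounts of metal, but only as reactive inorganic deposits. Ablation needs more metal but measures any form, including organic compounds. An unstained otter can therefore give a clear map, and a stained one can give a blank map.

In the human locus ceruleus, half or more of unstained cases may show metal, usually silver. The evidence is limited and that nucleus accumulates metals unusually readily, so you will need to establish the rate and the main metal in otters yourself.

1. Use adjacent sections for staining and mapping in every animal, matching the region and side.
2. Put a known positive in each staining run, and use a counterstain-only section to recognize pigment. Record the percentage of neurons holding ten or more grains.
3. Request silver-107, mercury-201 and bismuth-209, plus phosphorus for cellularity. Start with 7 µm sections and a 50 µm spot, and locate your target on the stained neighbour.
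4. Have someone who has not seen the staining score the maps, with thresholds from blanks and nearby tissue. Signal should follow anatomy, and cut edges are suspect. Verify questionable silver with silver-109 and processing blanks.
5. Report how many animals are positive by both methods, by stain only, by ablation only and by neither. Your fraction of misleading negatives is the ablation-only count divided by 21, with a binomial interval.
6. In double positives, the maps only suggest what the grains might contain. Before naming silver, remove it from an adjacent section with potassium cyanide, following your cyanide safety procedures, and stain again. Surviving grains indicate mercury or bismuth, and vanished grains support silver.

If the controls pass, ablation-only results suggest an unstainable form, although proof requires speciation analysis. Stain-only results suggest deposits too sparse to map. Describe double negatives as having no metal detected.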